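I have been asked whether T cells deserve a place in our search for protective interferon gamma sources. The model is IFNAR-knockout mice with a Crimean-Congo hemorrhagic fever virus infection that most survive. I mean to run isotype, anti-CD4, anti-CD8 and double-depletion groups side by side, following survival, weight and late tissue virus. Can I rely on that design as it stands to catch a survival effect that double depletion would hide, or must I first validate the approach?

Yes, I can rely on it for that. Each subset gets its own comparison with the control, so nothing depends on the double depletion being the worst. The need is established for one isolate at least: most of these mice die without CD4 cells or without CD8 cells, while mice missing both fare better. Findings vary among laboratories, but running all four groups is itself how I check our model.

I will start the groups together, balanced for sex and cohort, with total antibody made equal using isotype. Depleting antibody goes in at 200 µg intraperitoneally on days −2, +3, +10 and +17, counting infection as day 0. As with any depletion, I need to see that the intended cells are gone and the other subset remains, so I will set aside mice for liver flow cytometry on day 8.

I will log deaths, weigh every day and collect liver and spleen around day 21. Day 8 RNA is no substitute, since double depletion can leave it apparently unchanged while raising RNA at three weeks. I will report the late values as RNA in survivors, without calling it infectious virus.

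If either single group survives worse than the double group, I will replicate that and judge each subset against isotype. If the double group does equally badly or worse, the single groups will show whether one subset carries the protection or the two compensate. Changes in weight or clearance alone would send me after a role in recovery. T cells leave our list only if the confidence intervals rule out worthwhile effects on survival, weight and late clearance.

The design will not tell me why mice die, or whether interferon gamma is how a subset protects. Those are the next experiments. I am booking the four groups without a separate validation study.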